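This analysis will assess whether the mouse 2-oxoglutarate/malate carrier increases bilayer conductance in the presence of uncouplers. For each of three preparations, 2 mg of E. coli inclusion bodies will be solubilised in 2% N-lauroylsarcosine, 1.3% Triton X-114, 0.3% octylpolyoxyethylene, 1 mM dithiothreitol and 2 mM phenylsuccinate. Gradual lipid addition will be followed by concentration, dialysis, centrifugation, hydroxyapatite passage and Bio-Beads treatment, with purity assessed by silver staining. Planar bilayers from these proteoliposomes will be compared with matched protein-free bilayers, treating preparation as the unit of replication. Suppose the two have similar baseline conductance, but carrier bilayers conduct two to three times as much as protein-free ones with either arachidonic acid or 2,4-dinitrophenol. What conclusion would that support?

Bilayer conductance responds to any route for charge, including defects, so the first consideration is whether protein from inclusion bodies has remained misfolded and simply disturbed the membrane. Some misfolding is likely, and silver staining cannot detect it. However, centrifugation and hydroxyapatite remove much of the aggregated and unfolded material. With no functional carrier present, the likeliest outcomes would be no difference at all, or an erratic leak already evident without uncoupler. To explain these results, misfolded protein would have to be electrically silent at baseline yet reproducibly assist two chemically different protonophores. That is possible, but less likely than activity of refolded carrier.

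Residual detergent could also alter permeability or help uncoupler anions cross. It would have to survive dialysis, hydroxyapatite and Bio-Beads, be enriched over the matched controls, and double or triple the response while leaving baseline conductance unchanged. The extensive removal and similar baselines make that an unlikely main explanation.

The result supports the conclusion that the reconstituted 2-oxoglutarate/malate carrier enhances conductance two- to threefold in the presence of arachidonic acid or dinitrophenol, without creating an appreciable leak by itself. Since both compounds are protonophores, facilitated proton transport is the natural interpretation. Substrate exchange or inhibition by phenylsuccinate would further tie the effect to the native fold, while its contribution to uncoupling in intact mitochondria remains a separate question.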